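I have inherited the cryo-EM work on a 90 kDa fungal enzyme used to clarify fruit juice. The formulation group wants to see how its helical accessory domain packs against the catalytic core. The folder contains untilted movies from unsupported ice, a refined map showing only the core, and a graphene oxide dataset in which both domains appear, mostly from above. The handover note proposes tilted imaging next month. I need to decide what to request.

A reconstruction reflects the majority of its particles, so a core-only map does not tell me that every molecule lacks an ordered accessory domain. A whole minority could provide my side views. Going straight to tilting would overlook them and weaken an already faint signal.

First I'll process the graphene oxide (GO) set independently and match similar views across the preparations, so that I can recognize the accessory density.

The step that matters most comes next. I'll reopen the unsupported stack as it stood before any cleaning, exclude the big core-only classes, and rerun 2D classification on everything else with a higher class count. I'll adjust that count and repeat until it stops revealing complete views. Any average with secondary structure and the accessory domain stays, regardless of population. I won't substitute 3D classification, which may distinguish the two forms less cleanly.

Then I'll plot both orientation distributions. If they complement each other, I'll join the intact sets, remove duplicates and refine them together. I need to check angular coverage, directional resolution and the number of helices against prediction. Weaker accessory density after merging would call for stricter selection.

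The approach has only been demonstrated on one protein, so my request must follow my own yield. If I needed 40,000 more particles and recovered 20 per micrograph, I would ask for 2,000 untilted micrographs of unsupported ice. I'd choose holey gold for its consistent usable area and aim at the thinnest ice still containing enzyme.

If I find no whole molecules, or only more top views, I'll request a brief 30–35° test instead. Tilting is unpredictable at this mass but can work, and I'd extend it only after seeing sharp new views and a better map.

I should also warn the formulation group that, although air–water interface damage is the likely explanation, GO could be steadying a domain that is naturally disordered.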